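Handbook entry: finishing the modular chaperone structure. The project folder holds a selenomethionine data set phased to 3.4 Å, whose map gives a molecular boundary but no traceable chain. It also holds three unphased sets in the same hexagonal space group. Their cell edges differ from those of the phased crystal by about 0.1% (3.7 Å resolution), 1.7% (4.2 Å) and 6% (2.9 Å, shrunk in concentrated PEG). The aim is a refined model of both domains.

1. Choose the 4.2 Å set as the first averaging partner. The 6% shrinkage may have moved the domains beyond what one operator can fit, while the nearly identical cell adds little phase information. These percentages rest on little evidence and are not cutoffs.
2. Check I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge alone penalises repeated measurement.
3. Density-modify the phased map and mask tentative helices, since averaging needs a defined region.
4. Run DMMULTI with consistent indexing and the partner's amplitudes and sigmas. Refine from a near-identity operator, because packing should be similar. Proceed if connectivity improves.
5. Use each domain's averaged density as a separate molecular-replacement model against the 2.9 Å set. This allows for domain motion and avoids coordinate errors. A poor search suggests an internal hinge.
6. Check that a borderline hit adjoins the well-placed domain, since its score cannot settle the matter.
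7. Phase from both placements and build only if both domains are readable. Confirm with Rfree to guard against overfitting.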